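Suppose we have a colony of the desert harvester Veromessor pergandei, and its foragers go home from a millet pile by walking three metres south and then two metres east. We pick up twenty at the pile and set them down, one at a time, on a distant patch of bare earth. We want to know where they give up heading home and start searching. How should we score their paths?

Most people would mark the first sharp turn and call everything afterwards search. That throws away a directed piece of the journey. These ants will go south, swing roughly east, and scatter only after a second turn.

You might object that the swing comes at around two metres, when the corner was at three. Expect that: they turn about half to three-quarters of the way there, probably because the pheromone is missing. So distance is the wrong evidence to use.

What sets off the turn is path integration, the animal's running estimate of where it is. Is she remembering the eastward leg? She may be, but a turn of fixed size to find the trail could look similar.

So film for five minutes, and break each path wherever it turns more than 60° and holds that for at least 20 cm. Test the second segments for a shared direction with the Rayleigh test, and see whether a reasonably narrow 95% confidence interval includes east. Score that match as reorientation, and place probable search where the headings scatter.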